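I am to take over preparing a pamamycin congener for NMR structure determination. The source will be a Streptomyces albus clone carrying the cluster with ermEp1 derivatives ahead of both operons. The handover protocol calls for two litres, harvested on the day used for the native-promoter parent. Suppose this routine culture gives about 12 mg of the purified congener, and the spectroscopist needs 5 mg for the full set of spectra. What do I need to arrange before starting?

The inherited harvest day catches my eye first. In this kind of strain, ermEp1 derivatives can delay production and keep it going after the parent has peaked. If I were ranking clones or seeking the highest yield, borrowing the parent's harvest could make this clone look worse than it is, and I would want production curves before choosing a day.

But my job is to supply enough compound for a structure. The routine culture gives about 12 mg after purification, and I need 5 mg. That is more than twice the requirement, with purification losses already counted. Whether the flasks might hold more two days later has no bearing on the structure of the molecule. One harvest will do.

My working order is as follows.

1. I will book the NMR time and confirm the solvent, tube and purity that the spectroscopist wants.

2. I will revive the clone, check that the culture is clean, and prepare the seed as the protocol specifies.

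3. I will inoculate the usual two litres and harvest on the stated day, keeping the medium and conditions unchanged.

4. I will extract by the established procedure and confirm by LC-MS that the target congener is present.

5. I will purify it, checking fractions so that neighbouring congeners stay out of the pool. A mixed sample would make the spectra hard to assign, so this step deserves most of my care.

6. I will dry and weigh the material, check its purity, submit at least 5 mg, and store the rest for repeat measurements.

In my record I will call the amount the isolated yield from this protocol, without claiming it is the clone's maximum. I am going ahead with the routine culture and its existing harvest day.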